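Picture a young zebrafish neuron, polarised and apparently healthy, that never leaves its birthplace. It carries an extra cadherin, an adhesion protein, with the adhesive part cut off. Why should that stop it? Probably because the remaining tail steals partners from normal cadherin. You can take away a protein's job and leave it competing.

Now bring that to a biochemical problem.

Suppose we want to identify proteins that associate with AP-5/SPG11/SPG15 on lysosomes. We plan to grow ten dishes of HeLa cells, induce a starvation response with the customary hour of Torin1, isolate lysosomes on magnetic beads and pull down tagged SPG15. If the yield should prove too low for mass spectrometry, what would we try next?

Notice that we, too, would have inactivated something without clearing it away, and whatever it still holds is unavailable to others. Our version of the clipped cadherin is inhibited mTORC1, and the contested partners may be the Rag GTPases on the lysosome. If we blamed the beads or grew more dishes, we would keep purifying organelles that had already lost our bait.

We can't trim a tail here, but we can make the kinase leave. Starvation releases mTORC1 and increases the lysosomal complex. Torin1 traps mTORC1 and, whether or not competition is the reason, leaves less complex after an hour than no treatment would. Rapamycin does the same, so swapping drugs won't help. Omit the inhibitor and starve for an hour. Before scaling up, check on coverslips that mTOR disperses and SPG15 puncta increase.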